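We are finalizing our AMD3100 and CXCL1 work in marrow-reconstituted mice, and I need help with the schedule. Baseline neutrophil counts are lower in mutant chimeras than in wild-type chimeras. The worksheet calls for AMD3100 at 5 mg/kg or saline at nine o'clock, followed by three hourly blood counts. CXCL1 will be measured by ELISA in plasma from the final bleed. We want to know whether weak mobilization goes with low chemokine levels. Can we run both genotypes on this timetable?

Your timetable is suitable for both genotypes. Seeing those two names together, I checked what enters the animals. Injecting AMD3100 at 5 mg/kg at the same time as intravenous CXCL1 at 40 µg/kg can quickly kill mice, including normal controls. In your design, CXCL1 is only something you measure. With no CXCL1 dose, there is no second injection to delay.

Take a small predose sample that morning, give AMD3100 or saline, and count from that injection to your bleeds at one, two and three hours. Alternate genotypes as you work. Prepare dilutions for a rise of very roughly eightfold in treated wild types. Divide each absolute neutrophil count by the same animal's predose value, and compare both counts and ratios with plasma CXCL1, since the mutants' low baseline can magnify their fold change.

Should a follow-up involve injecting the chemokine too, give it 20 minutes after AMD3100. Evidence on that hazard is slight and laboratories disagree, so confirm tolerance in a few continuously observed mice at that stage. The present experiment needs no change.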